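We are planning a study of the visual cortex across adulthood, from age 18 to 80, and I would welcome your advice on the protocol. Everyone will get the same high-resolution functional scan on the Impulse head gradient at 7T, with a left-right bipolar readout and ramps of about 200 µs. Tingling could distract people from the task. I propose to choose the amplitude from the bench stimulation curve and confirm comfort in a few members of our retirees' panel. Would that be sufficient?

It would leave your younger participants poorly protected. With this coil, left-right thresholds in the scanner are well below bench and simulated values at ramps like yours, even though the other axes roughly agree. Older people also have higher thresholds, especially on this axis, so comfortable retirees tell you little about twenty-year-olds.

Run a threshold session in the scanner with volunteers from 18 to 80. Insert the study's RF coil fully, and record the glabella's offset from isocenter on localizers. At 200 µs and neighboring rise times, increase the amplitude by 20 mT/m until there is a sensation, usually in the nose or forehead. Then locate the threshold in 2 mT/m steps.

Model sensation by logistic regression on amplitude, age and offset, including anyone who reaches the hardware limit without feeling anything. Because everyone gets the same scan, choose an amplitude well below the median for your youngest participants at the deepest position.

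If that cannot deliver your resolution, position everyone 2 cm footward. You will gain about 40 mT/m and lose some lower-brain resolution even after distortion correction. Confirm that placement on each participant's localizer.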